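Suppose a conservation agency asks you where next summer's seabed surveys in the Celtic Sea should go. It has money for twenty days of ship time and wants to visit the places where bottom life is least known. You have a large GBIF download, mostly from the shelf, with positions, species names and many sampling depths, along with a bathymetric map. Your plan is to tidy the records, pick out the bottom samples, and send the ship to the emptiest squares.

Your tidying could create those empty squares. Dropping records deeper than their map pixel can remove roughly half of those with depths, chiefly on the shelf, leaving only a few percent of survivors benthic. So keep two tallies. Exclude records claiming over 500 m on the shallow side of the 500 m contour, probably a fraction of a percent. Separately, flag and retain the pixel failures. Findings differ between groups, so test a random sample, and overlay the flags on your gaps before you send that ship anywhere.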